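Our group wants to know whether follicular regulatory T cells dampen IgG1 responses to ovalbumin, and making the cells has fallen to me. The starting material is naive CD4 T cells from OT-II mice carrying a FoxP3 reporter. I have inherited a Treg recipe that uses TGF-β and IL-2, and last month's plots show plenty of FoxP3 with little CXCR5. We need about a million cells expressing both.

What I need is mainly to remove the IL-2. TGF-β can induce CXCR5 as well as FoxP3, but supplementary IL-2 represses CXCR5. I mustn't overcorrect with anti-IL-2, since FoxP3 depends on what the cells secrete themselves. Nor will I add IL-6 and IL-21, which Tregs from immunised animals tolerate but which erase FoxP3 induced in a dish.

So each flat-bottom well of a 96-well plate, coated with 2 µg/mL each of anti-CD3 and anti-CD28, gets 4×10⁴ cells in 200 µL complete RPMI. The only supplements are TGF-β (initially 5 ng/mL), anti-IL-4 and anti-IFN-γ (initially 10 µg/mL each). These must be there at seeding, as TGF-β given a day late produces hardly any CXCR5.

After 3.5 days without replating, something like two-fifths or more should be double-positive. That expectation has only one laboratory behind it, so I'll pilot it beside the inherited recipe and verify FoxP3 by intracellular stain. To reach a million, I'll multiply wells, because crowding them would probably change IL-2 levels.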